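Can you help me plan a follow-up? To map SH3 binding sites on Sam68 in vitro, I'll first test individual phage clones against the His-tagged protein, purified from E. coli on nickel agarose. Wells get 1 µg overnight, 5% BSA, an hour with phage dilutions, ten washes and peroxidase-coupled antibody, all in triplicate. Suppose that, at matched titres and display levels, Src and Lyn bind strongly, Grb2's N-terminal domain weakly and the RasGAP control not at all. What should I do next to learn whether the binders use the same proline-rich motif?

One microgram of Sam68 is roughly 20 pmol, of which perhaps a few picomoles will coat a well. Even 10^10 phages amount to only about 0.02 pmol. Sites are therefore in large excess, which suits comparisons of binding but means that competition between phage clones could miss a shared site. Strong signals can also saturate detection, so comparisons should use the rising part of each dilution curve.

Bacterial Sam68 lacks mammalian modifications, such as arginine methylation, that can modulate SH3 binding. However, SH3 domains recognise unmodified proline-rich sequences, and the aim is an in vitro map, so this matters only for later claims about cells. The negative RasGAP control and matched display support selective binding.

The next step is to disrupt each proline-rich motif separately with proline-to-alanine substitutions and repeat the phage titrations beside wild type, confirming equal coating with an anti-His antibody. Because motifs may be redundant, include a mutant lacking all of them and versions retaining just one. Loss of binding with the same mutation, and recovery with the same retained motif, indicates a shared site, while different patterns indicate different preferences. Keep RasGAP as the baseline, and use higher titres for the weak Grb2 domain.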